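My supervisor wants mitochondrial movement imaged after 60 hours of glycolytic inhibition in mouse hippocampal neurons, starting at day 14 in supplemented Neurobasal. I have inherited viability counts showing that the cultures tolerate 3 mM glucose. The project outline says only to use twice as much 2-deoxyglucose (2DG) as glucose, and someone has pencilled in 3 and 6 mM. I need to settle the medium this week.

The outline leaves out the thing I most need, which is the absolute glucose concentration. Although 3/6 mM sounds milder than 10/20, it is the riskier choice. With proportions held constant, less glucose means more death over a couple of days. Those inherited counts cannot reassure me, because nothing was competing for uptake when they were made. Perhaps the remaining flux drops below what neurons need, though that explanation is unproven.

So I'll begin at 10/20 and step down through 5/10 to 3/6. Each glucose level also gets wells with no addition and wells with mannitol in place of 2DG. My readout will be propidium iodide-positive nuclei divided by Hoechst-positive nuclei at 48, 60 and 96 hours. The direction of the effect is better supported than any boundary, so I want independent preparations at our imaging density and volume.

I'll accept only a mixture that survives as well as its mannitol control and shows lower NADH/NAD+ at about two hours. If survival disappoints, my next move is to raise glucose.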